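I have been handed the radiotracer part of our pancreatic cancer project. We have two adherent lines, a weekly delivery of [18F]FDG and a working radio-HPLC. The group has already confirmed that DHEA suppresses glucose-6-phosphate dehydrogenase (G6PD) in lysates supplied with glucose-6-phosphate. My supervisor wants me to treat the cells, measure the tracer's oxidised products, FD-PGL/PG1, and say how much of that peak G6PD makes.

My first thought is to subtract treated from untreated, but that could give G6PD a negative share. Our lysate check used the natural substrate, which does not even tell me which way FDG metabolism will move. DHEA can raise both uptake and FD-PGL/PG1. Adding G6PDi-1 would not settle things, since it can do the same.

So the assignment has to rest on knockdowns. I will silence G6PD and the other candidate, hexose-6-phosphate dehydrogenase (H6PD), in separate dishes and blot for both at around 72 hours. Then I will label for an hour in 1 g/L glucose and divide the combined lactone and acid area by the summed peak areas. Multiplying by uptake per cell estimates the amount. An enzyme gets credit only if losing it shrinks the peak. I tentatively expect a large drop without G6PD and little change without H6PD.

I also need to repeat the lysate assay on FDG-6-phosphate, with and without DHEA. The evidence for this reversal is thin and labs disagree, so I will establish the direction in each line.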